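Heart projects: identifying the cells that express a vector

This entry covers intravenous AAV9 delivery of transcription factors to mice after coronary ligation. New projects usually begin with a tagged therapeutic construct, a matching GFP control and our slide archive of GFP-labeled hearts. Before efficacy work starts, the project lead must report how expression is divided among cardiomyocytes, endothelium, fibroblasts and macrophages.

1. Pilot the therapeutic construct itself in ligated mice, matching the planned dose, route and timing. This step matters most. Injury and cargo can each shift which cells express a vector, so archived GFP slides may mislead despite an identical capsid and promoter.
2. Give the GFP control to ligated and healthy mice. These groups separate the injury's contribution from the cargo's. The concern comes from limited work in brain, so its size in heart needs checking.
3. Harvest near day 3, day 7 and the endpoint, because some populations may express only briefly.
4. Stain the tag and cargo together with markers for each cell type, so that assignments do not rest on shape. Trace lineage independently if the factor might reprogram cells.
5. Record densities and percentages in infarct, border and remote muscle separately, since a smaller scar changes what you sample.
6. Test unstained populations for cargo RNA and vector DNA, because cells can carry and transcribe a vector without visible label.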